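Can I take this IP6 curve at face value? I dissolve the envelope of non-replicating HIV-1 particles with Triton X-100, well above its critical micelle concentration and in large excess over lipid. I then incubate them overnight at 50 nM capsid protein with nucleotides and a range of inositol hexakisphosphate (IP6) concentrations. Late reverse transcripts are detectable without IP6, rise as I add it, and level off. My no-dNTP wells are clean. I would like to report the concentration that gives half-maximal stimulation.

Best answer: Curves like yours arise because IP6 stabilizes the capsid, allowing more cores to survive long enough to make late DNA.

The baseline would need a second look if you had opened the particles with a small amount of melittin. Below roughly 2.5 µg/mL at your particle input, late DNA can form without added IP6, so the assay understates the requirement. The evidence is limited, and the proposed cause is leftover membrane protecting the core. In that setting, you would titrate melittin with and without IP6 first.

You dissolved the envelope in excess Triton, however, so that concern does not apply. Go ahead with the ordinary analysis.

Subtract the no-dNTP background and fit late copies to Y = B + (T − B) × c^h / (EC50^h + c^h). Here c is added IP6, B is the baseline, T is the plateau and h is the slope factor. Let B float, since your unsupplemented signal is above background. Report the EC50 and its spread across independent preparations, along with the detergent, buffer and particle input.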